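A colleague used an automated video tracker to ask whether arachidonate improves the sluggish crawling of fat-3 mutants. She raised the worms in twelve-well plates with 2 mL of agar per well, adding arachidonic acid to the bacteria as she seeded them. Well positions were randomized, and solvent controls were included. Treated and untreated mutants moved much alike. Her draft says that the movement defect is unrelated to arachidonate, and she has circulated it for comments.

**Review:** The tracking design is sound, but the conclusion should wait for a repeat with methyl arachidonate. Free arachidonic acid mixed into food at seeding can miss a rescue that the ester produces, presumably because less enters the animal. A tracker cannot distinguish an irrelevant lipid from one that never arrived. Changing to the sodium salt is unlikely to help, as salt and acid become the same species in buffer.

She should make 100 mM ester in ethanol and mix 1 µL per well into the bacteria directly before seeding, preferably as a master mix. That supplies 50 µM across the 2 mL of agar. She should retain the free acid and matched ethanol groups and try additional doses, since the preference for the ester comes from limited work on other phenotypes.

If speed still does not improve, she should check washed worms by LC-MS/MS for arachidonate or its products, 2-arachidonoylglycerol and anandamide. A negative becomes informative once delivery is confirmed. For now, the draft can say only that this preparation did not change crawling.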